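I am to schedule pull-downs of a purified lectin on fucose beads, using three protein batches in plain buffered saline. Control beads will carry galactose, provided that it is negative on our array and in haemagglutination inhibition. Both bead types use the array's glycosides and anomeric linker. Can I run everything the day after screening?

I would be choosing a control from two negatives, which count for little if one thing can hide from both. Yeasts in a blood culture can escape two different stains, possibly because each depends on cells being in the sampled drop.

For lectins, the hiding place is a separate pocket that buries the sugar's anomeric hydroxyl. Tethering blocks entry, and competition looks only at other sites, so a supposedly inert sugar can bind well. But that takes free sugar. My galactose stays attached through that very position, exactly as on the array, and there is none in the buffer. Even if the pocket exists, my control cannot enter it.

The screen therefore tests the form that I will use. I'll book the following day, pair fucose and galactose beads for each batch, and compare the protein recovered as usual.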